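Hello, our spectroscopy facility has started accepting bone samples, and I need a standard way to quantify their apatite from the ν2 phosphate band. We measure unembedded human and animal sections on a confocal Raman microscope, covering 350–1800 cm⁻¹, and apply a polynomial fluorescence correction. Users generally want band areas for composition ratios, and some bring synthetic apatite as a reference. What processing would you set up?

Give the matrix shoulder near 393 cm⁻¹ its own Gaussian, and exclude that area from the mineral total. Otherwise, routine integration credits organic signal to apatite, with the worst relative error in weakly mineralised samples. Treating the shoulder as baseline errs the other way by removing phosphate.

Build a template covering 375–500 cm⁻¹, with an optional linear background tied to 370–378 and 495–505 cm⁻¹. Let the organic centre move within 388–397 cm⁻¹. Add four phosphate Gaussians at roughly 420, 430, 450 and 460 cm⁻¹, narrow enough that they cannot cover the shoulder, and keep all heights at or above zero. Tune the template on each project's mean spectrum, then apply it with shapes and positions nearly fixed. Export the sum of 1.0645 × height × full width at half maximum over the four phosphate components.

For collagen-free references, switch the organic component off. Supply ν1 widths as well, because highly crystalline apatite has a smaller relative ν2 area. Validation is still limited, so test the template on your instrument: hypochlorite-deproteinised bone should fit without the fifth Gaussian.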